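Lung-function reference equations are meant to tell a clinician how much air a healthy person should exhale. I've been reading that a version pooled across ancestries predicts larger volumes in extreme old age than any earlier group equation. Its age curve probably absorbs a changing ancestry mix. My takeaway is that a curve can follow who was included while appearing to follow time.

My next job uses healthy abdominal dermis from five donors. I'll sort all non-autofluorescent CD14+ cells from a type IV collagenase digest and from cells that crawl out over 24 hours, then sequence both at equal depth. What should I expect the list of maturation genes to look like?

My later sample admits only cells that travel, and a change of membership pulls any average towards those admitted. Culture time corresponds to age, and cell subset to ancestry. CD1c− macrophages can remain in the dermis while CD1c+ dendritic cells leave, so I expect false falls in macrophage genes and false rises in dendritic ones. If macrophages supply half the digest's RNA, an unchanged dendritic-specific gene will seem to double.

Unlike someone using published equations, I can choose who enters the comparison. I'll sort CD14+CD1c+ cells from both preparations, including dim positives, and keep the digest's CD1c− cells as a macrophage reference. Other labs report mixed results, so I'll also digest the spent dermis to see whether CD1c− cells stayed there and are scarce among my emigrants.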